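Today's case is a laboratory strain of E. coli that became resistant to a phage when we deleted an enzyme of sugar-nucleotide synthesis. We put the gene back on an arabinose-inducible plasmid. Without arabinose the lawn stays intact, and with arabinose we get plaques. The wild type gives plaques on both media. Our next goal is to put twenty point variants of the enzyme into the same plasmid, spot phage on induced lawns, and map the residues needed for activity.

A hasty map could label dead variants as active, because arabinose alone may restore infection. A sugar can rescue a sugar-metabolism mutant even when pathway maps show no bypass and bulk polysaccharide stays low. Your wild type, sensitive either way, cannot reveal this. So first plate wild type, empty-vector mutant and complemented mutant, each with and without arabinose. Read the induced empty-vector mutant first. If it stays resistant, screen your variants. If it partly recovers, credit only gains above that. If it matches the complemented strain, switch to the native promoter.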